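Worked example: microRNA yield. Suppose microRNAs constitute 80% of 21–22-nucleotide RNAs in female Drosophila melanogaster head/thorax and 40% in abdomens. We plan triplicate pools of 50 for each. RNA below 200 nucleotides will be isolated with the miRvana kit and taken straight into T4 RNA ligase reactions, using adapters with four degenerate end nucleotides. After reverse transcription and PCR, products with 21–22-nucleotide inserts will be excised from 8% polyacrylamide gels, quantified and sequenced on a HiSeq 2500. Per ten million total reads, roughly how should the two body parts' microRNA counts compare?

Both counts will probably fall well short of the eight million and four million that the percentages suggest, and their ratio need not be 2:1.

Those figures assume that nearly every read comes from a 21–22-nucleotide RNA. However, Drosophila makes a 30-nucleotide 2S ribosomal RNA, one per ribosome, which vastly outnumbers microRNAs. It is retained in the fraction below 200 nucleotides and can be ligated and amplified, and nothing here removes it beforehand. The only separation comes after PCR, when products of roughly 150 base pairs differ by just eight or nine. A band that overloaded will smear into the excised region.

For illustration, if 2S starts in hundredfold excess and the gel removes 95%, it still supplies about five reads in six. Counts would then be roughly 1.3 million and 0.7 million, but only with equal carryover. Ribosome-rich ovaries could make the abdomens worse, and each cut will differ.

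Add a complementary 2S blocking oligonucleotide before ligation, or deplete 2S, and compare microRNAs as a share of 21–22-nucleotide non-ribosomal reads.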